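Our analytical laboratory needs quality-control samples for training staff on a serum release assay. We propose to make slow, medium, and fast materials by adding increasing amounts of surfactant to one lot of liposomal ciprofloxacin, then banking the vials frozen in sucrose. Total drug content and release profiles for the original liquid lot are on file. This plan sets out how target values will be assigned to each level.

Targets will be assigned after thawing, and the levels will provisionally be relabeled by initial free drug. Speed labels would mislead, because added surfactant chiefly enlarges the burst. At every level, freezing crystallizes the enclosed ciprofloxacin, which should then release at something like half the liquid lot's rate.

1. We will pilot 0.05%, 0.1%, and 0.2% polysorbate 20, keeping Brij 30 as a freeze-compatible alternative. Polysorbate 80 is excluded because it causes agglomeration that sucrose fails to prevent.
2. Vials will contain about 4:1 sucrose to lipid by weight, and must show no deposits or rising turbidity during thirty minutes after thawing.
3. Each level will receive two targets, R0 and 100 × (R30 − R0)/(100 − R0), where R denotes percent free drug at the indicated minute.
4. We will test for a burst-only effect against B + (1 − B/100) × F(t), with B the percent burst and F(t) the percent release from vials frozen without surfactant.

Because prior evidence covers just one formulation, acceptance limits will come from our own replicates, run beside unfrozen material.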